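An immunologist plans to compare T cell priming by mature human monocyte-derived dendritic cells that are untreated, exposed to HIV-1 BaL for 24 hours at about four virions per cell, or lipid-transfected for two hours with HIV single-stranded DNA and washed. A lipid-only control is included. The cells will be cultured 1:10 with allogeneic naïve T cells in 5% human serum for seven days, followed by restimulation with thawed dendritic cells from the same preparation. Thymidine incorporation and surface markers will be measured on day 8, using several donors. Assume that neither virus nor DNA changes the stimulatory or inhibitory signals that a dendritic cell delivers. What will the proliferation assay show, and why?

Thymidine incorporation reflects how many T cells are dividing, so cell loss could lower it even with unchanged signalling. Transfection lipid can damage dendritic cells, but exposure is brief, washing limits carryover, and the lipid-only control would reveal a substantial effect. Priming occurs mostly in the first few days, so later dendritic cell loss matters little. Serum, thawing and residual cryoprotectant are shared across arms.

Live BaL can also pass from dendritic cells to T cells and kill them. However, four virions per cell is a small dose, since only a small minority of particles are infectious. Mature dendritic cells support replication poorly, and naïve T cells initially express little of the CCR5 that BaL requires. Some spread after activation is plausible, but a marked fall in counts would require losing a substantial share of the responding cells by day 8, which is less likely.

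All arms should therefore show strong, broadly similar allogeneic proliferation and similar markers, with the DNA arm matching its lipid control. If the virus arm alone falls, viable T cell counts, intracellular p24 and an antiretroviral-treated culture should be examined before the decrease is called immune suppression.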